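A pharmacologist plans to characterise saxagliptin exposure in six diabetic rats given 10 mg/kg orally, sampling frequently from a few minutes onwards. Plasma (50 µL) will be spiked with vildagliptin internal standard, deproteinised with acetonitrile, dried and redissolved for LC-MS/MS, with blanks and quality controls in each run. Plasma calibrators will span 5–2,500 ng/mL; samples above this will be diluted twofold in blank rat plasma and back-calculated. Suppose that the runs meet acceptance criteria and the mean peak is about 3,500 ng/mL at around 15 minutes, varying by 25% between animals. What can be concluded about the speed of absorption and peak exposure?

If this peak turned out to be wrong despite acceptable runs, I would look first at the dilution, because most peak samples undergo it and ordinary quality controls do not. A twofold dilution brings 3,500 ng/mL to 1,750, comfortably within range, and blank rat plasma keeps the matrix close to that of the calibrators. I would expect pipetting to add roughly 2–5% error. Combining 5% with a true spread of 25% gives only about 25.5%, so it could explain neither the variability nor the height of the peak. A forgotten dilution factor would be larger, but would leave a conspicuous dip in the curve. A quality control diluted alongside the samples would confirm this step.

I would next ask whether twofold is enough. It covers concentrations up to 5,000 ng/mL, about 1.7 standard deviations above the mean, so there is roughly a one in four chance that one of the six rats exceeds it. That would be visible as a result still above range and would simply need further dilution.

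Could the timing mislead me? A maximum at the first sample might conceal an earlier, higher one, but frequent sampling from a few minutes onwards should bracket a 15-minute peak. Such timing is also plausible for a small, soluble drug given orally to rats.

I would conclude that saxagliptin is absorbed rapidly in these diabetic rats, with a peak of about 3,500 ng/mL, or 11 µM, at around 15 minutes after 10 mg/kg. The standard deviation is about 875 ng/mL, giving a 95% confidence interval for the mean of roughly 2,600–4,400. The early peak does not establish what fraction of the dose was absorbed, but the reading of rapid absorption and that peak exposure stands.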